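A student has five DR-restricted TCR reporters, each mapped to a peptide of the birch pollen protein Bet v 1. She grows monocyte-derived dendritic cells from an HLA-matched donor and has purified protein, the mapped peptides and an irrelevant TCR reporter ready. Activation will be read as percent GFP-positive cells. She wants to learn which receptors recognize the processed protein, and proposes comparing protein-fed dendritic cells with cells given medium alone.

**1. When can this comparison mislead, and does that apply here?**

It can mislead when presenting cells make the target protein, as they do with a ubiquitous autoantigen such as Ro60. They may then display the epitope before anything is added, so that a real responder shows little increase. Bet v 1, however, is a plant protein that human cells do not encode. Her medium-only cells are a valid antigen-free baseline, and her proposal is sound. She has no need to add quieter presenter types or knockdown experiments to look for an internal source.

**2. How should she run and score the assay?**

She should first load dendritic cells with a titration of protein during overnight LPS maturation, maturing the unloaded cells in parallel. Next, she should wash them and culture 50,000 with 50,000 reporters overnight, in replicate. Controls should include reporter alone, cognate peptide and the irrelevant TCR. Adding anti-HLA-DR or its isotype at 10 µg/mL to loaded wells will check HLA dependence.

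After flow cytometry, she should subtract the unloaded percentage from the loaded percentage for each receptor, setting the positive threshold from replicate variation and the irrelevant TCR. She can also report the usual loaded-to-unloaded ratio, remembering that denominators near zero make it unstable.

**3. What can she conclude from the possible outcomes?**

An increase above threshold that is blocked by anti-HLA-DR indicates recognition of processed Bet v 1. A response to peptide alone suggests that the epitope is poorly generated under these conditions, provided the baseline is low and the same protein preparation activates another reporter. If none responds to protein, she should check the preparation and its uptake first. Failure with cognate peptide makes that receptor's test uninterpretable, while fluorescence without any presenters suggests tonic reporter activity. With those controls in order, she can call responders by their rise over background.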